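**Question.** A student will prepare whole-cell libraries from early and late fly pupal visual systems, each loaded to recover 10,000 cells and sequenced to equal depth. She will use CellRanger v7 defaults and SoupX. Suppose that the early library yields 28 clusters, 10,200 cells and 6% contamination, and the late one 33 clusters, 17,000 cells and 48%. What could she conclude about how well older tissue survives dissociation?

**Model answer.** The two percentages describe sets chosen by an algorithm, and one set is much larger than the input should have produced. A measure of impurity depends on what is admitted to the measurement. Adding objects made wholly of impurity can raise it without any real specimen becoming dirtier.

The late library has about 7,000 unexpected barcodes, probably empty droplets or damaged cells. SoupX looks for markers in clusters where they don't belong, and on that test empty droplets score near one. The 48% may therefore be much too high. She risks calling older tissue fragile, and then mistaking overcorrected expression for developmental change.

She can conclude nothing about fragility yet, because overcalling by CellRanger v7 can by itself produce a severalfold rise in the SoupX estimate. She should plot both log UMI histograms. If the late one has a separate low peak, she should rerun it with `--force-cells` at 12,000, increasing this if no part of the peak remains. She should then choose a threshold at that library's trough, remove the barcodes below it unless they show distinctive markers, and recluster. Finally, she should rerun SoupX with all raw droplets supplied, and consider a biological explanation only if the difference persists at several nearby caps.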